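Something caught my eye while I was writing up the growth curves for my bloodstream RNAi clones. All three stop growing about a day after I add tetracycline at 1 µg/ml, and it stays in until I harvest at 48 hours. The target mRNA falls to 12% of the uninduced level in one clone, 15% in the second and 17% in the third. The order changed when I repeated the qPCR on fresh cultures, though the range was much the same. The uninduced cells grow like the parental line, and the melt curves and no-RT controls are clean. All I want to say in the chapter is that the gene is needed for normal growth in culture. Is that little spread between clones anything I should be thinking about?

No, that spread is nothing to worry about. The difference between 12% and 17% remaining is about half a qPCR cycle, which is ordinary measurement variation, and the order changing on repeat is just what you would expect from three clones with effectively the same knockdown.

Your claim rests on all three clones losing most of the mRNA and stopping growth on induction, while the uninduced cells grow like the parental line. You have that, and 1 µg/ml tetracycline is a standard dose that bloodstream trypanosomes tolerate well, so there is no need for more experiments to explain the differences.

You could write: "Induction of RNAi reduced the target mRNA to 12–17% of uninduced levels and arrested growth after approximately 24 hours in all three clones, indicating that the gene is required for normal growth of bloodstream forms in culture." Adjust the range to include the repeat if it falls slightly outside those values.

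For the figure, show each clone with and without tetracycline on a log axis, using cumulative density if you diluted the cultures. Give the RNA harvest time and reference gene in the legend, and carry on with the chapter.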